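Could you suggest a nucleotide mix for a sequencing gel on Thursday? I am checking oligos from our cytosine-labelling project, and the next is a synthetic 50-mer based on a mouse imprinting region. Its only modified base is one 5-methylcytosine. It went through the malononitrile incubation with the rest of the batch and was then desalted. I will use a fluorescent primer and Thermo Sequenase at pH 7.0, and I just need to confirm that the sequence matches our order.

A dideoxy ladder forms when the polymerase occasionally incorporates a terminator in place of the matching dNTP, so each band reports the base at one template position. Stalling adds bands regardless of the terminator. With your enzyme and pH, that happens at the malononitrile adduct of 5-formylcytosine, where A insertion causes a pause and a mix low in dATP and high in dGTP helps.

Your oligo contains 5-methylcytosine, which has no aldehyde to condense with malononitrile. It forms no such adduct and pairs normally with G, so sequence it as usual.

1. Anneal the primer and divide the mixture among four tubes.
2. Add your standard balanced dNTPs and one ddNTP per tube at its usual ratio.
3. Extend for your normal time, stop with formamide loading buffer and separate on a denaturing gel.
4. Read from the bottom upwards, and compare the result with the reverse complement of your order.

Expect a ddGTP band at the methylated position and read it as template C. The gel will confirm the base order, although it cannot show methylation.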